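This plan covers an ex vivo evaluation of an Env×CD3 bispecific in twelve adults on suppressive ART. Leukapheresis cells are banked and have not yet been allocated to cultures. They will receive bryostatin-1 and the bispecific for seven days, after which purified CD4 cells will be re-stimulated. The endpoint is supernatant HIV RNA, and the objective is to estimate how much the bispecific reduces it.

The natural first analysis compares the combination with untreated cells, but this credits the antibody with any reduction caused by bryostatin-1. PKC agonists alone can lower the re-stimulated response. A matched control removes that bias, yet leaves a null result ambiguous, because responsive cells may already be depleted or desensitized in both arms. We will therefore measure the agonist's effect in every donor.

1. Each donor will supply six replicates each of vehicle (V), bryostatin-1 alone (A), bryostatin-1 with an irrelevant-target CD3 bispecific (C), and bryostatin-1 with the active bispecific (T). Total bispecific concentrations will match, and antiretrovirals will be present throughout.
2. On day seven, equal numbers of viable purified CD4 cells from all arms, including V, will be re-stimulated for three days.
3. Before examining T, we will calculate A/V from replicate medians. Our prespecified rule flags donors whose A is below V by a one-sided rank-sum test at 0.05.
4. We will check that C/A is near one, since a departure suggests target-independent effects of CD3 engagement.
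5. We will estimate percentage reduction as 100 × (1 − T/C), using medians and a rank test, and confirm that C is far enough above the quantification limit to show a decline.
6. All donors will be reported, both pooled and grouped by flag. Null results in flagged donors will be called inconclusive about killing.

Recruitment will be extended to allow for perhaps half the donors being uninformative, which would roughly halve the pooled mean log reduction. That fraction is uncertain, and our own A/V values will show how often bryostatin-1 lowers the readout. Flags are not established predictors of non-response and will never justify exclusion. Conclusions will concern inducible RNA, since a fall does not prove cell death and proviruses first activated at re-stimulation can conceal killing.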